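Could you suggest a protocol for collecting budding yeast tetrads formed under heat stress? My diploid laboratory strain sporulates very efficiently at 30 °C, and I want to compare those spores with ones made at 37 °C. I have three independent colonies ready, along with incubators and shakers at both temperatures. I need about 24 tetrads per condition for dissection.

The standard choice, shaken liquid acetate, can yield almost nothing near a strain's heat limit, even where most cells would sporulate on agar. Try plates before settling for less heat or a brief pulse.

Resuspend overnight YPD cultures in water and spread them on 2% agar containing 1% potassium acetate, 0.1% yeast extract and 0.05% glucose. Keep plates at each temperature for ten days, then scrape and count four-spored asci. Some backgrounds fail either way and the evidence covers few strains, so pilot liquid too and choose by tetrad yield.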